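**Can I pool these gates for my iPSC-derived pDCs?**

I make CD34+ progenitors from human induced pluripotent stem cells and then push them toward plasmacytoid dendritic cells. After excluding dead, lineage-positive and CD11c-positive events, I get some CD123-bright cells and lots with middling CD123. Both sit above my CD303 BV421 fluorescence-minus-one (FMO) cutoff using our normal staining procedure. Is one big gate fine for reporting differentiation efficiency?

**Best answer**

Hold off until you have restained with both purified human IgG and an Fc blocker such as TruStain FcX. In cord blood cultures, cells with middling CD123 can look convincingly CD303-positive while barely expressing it, probably because CD64 grabs the antibody. Your FMO contains no CD303 antibody to grab. A conventional blocker can also leave that binding untouched, so "blocking changed nothing" is no reassurance.

Divide one harvest five ways: nothing, your normal block, IgG, FcX, and IgG with FcX. Try 2.5 µL per blocker in a final 50 µL, adjusting IgG for your stock. Wait 15 minutes at room temperature and stain straight into the mixture.

Then examine CD303 intensity and percent positive in the two gates separately. You want the tube where the middling cells fade most and the bright cells hold steady. Base efficiency on bright cells that keep CD303, because pooling could multiply your answer several times over.

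I can't promise that iPSC cultures behave like cord blood. If your middling cells stay positive, sort them and check CLEC4C transcripts before believing it.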